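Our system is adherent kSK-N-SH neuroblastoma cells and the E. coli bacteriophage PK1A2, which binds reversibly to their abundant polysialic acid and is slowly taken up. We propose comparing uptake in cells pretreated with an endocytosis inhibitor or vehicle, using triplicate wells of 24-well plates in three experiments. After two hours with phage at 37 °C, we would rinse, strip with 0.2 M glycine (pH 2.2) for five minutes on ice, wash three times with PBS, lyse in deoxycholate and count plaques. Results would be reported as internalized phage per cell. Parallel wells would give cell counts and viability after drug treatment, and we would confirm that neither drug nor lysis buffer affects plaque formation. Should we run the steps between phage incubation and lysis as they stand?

If the inhibitor really blocks uptake, you'll get fewer plaques per cell from treated wells. What else could give you that? Cell loss, toxicity or interference with plaque formation could, but your controls cover those. That leaves the question of where the counted phage were when you lysed the cells.

Uptake during the strip should be negligible on ice, and three washes should dilute free phage by orders of magnitude. Bound phage are harder to dismiss. With abundant receptor and slow entry, I'd expect much of the cell-associated phage still to be outside at two hours. Suppose, for illustration, that 2% is inside and the strip removes or kills 95% of the rest. About 70% of your plaques would then come from the surface. A complete block of entry would look like a 30% reduction, and a drug that merely lowered surface binding could give the same result.

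So can we count on the glycine doing much better than that? It would have to either release the phage or inactivate it. Reversible binding doesn't establish that five cold minutes in acid will free a particle held by several tailspikes. Some phages also survive brief exposure to pH 2.2, and survivors could rebind once PBS restores the pH. The strip may work, but none of your controls would reveal its failure.

Reversibility does suggest a more specific approach. Excess soluble polysialic acid should occupy the tailspikes as they let go and prevent rebinding, without exposing the cells to acid. That also needs checking, and cells that have bound phage in the cold provide the test, since essentially all their phage should be outside.

I wouldn't run those steps as they stand. First bind phage for two hours at 4 °C, with drug or vehicle, and compare plaques after PBS alone, your glycine strip and a cold polysialic acid wash. Adopt a removal step only if its residue is small beside the corresponding 37 °C count, and keep that cold control in all three experiments.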